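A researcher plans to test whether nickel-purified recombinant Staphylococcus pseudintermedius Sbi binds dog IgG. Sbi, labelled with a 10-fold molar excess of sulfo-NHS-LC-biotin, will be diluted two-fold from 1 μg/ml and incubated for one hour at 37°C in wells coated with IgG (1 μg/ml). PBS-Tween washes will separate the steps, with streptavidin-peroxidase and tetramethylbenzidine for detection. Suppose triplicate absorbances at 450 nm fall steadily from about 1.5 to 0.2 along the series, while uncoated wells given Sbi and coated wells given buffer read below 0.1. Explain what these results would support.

The obvious reading is that recombinant Sbi binds dog IgG in a concentration-dependent way. Signal falls steadily as Sbi is diluted, and the highest reading is more than 15 times either control. The uncoated wells show that labelled Sbi does not appreciably stick to the plate, while the buffer wells show that the IgG coat and detection reagents give little colour by themselves. A strong signal requires both proteins.

Since the assay detects biotin, it is fair to ask whether the label could be doing the binding. For that to be so, the biotin groups would have to hold Sbi on IgG through repeated detergent washes while leaving it unable to stick to uncoated wells. This is unlikely. A 10-fold molar excess of sulfo-NHS-LC-biotin is a modest labelling ratio that typically attaches roughly a few biotins per molecule, whereas stickiness is mainly a problem of heavily modified or aggregated protein. Ordinary IgG has no appreciable affinity for biotin, and 1 μg/ml Sbi is only a few tens of nanomolar at a rough estimate, too dilute for weak hydrophobic contacts to give a strong signal that survives PBS-Tween. A generally sticky preparation would also be expected to raise the uncoated readings, which stay below 0.1. If labelling had any effect, it would more probably reduce binding by modifying lysines near the binding surface.

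The straightforward interpretation therefore holds. The results support direct, dose-dependent binding of recombinant S. pseudintermedius Sbi to immobilized dog IgG, detectable at and below 1 μg/ml. This fits the known immunoglobulin-binding role of Sbi in S. aureus, and the researcher can report it as evidence that the protein binds canine IgG.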